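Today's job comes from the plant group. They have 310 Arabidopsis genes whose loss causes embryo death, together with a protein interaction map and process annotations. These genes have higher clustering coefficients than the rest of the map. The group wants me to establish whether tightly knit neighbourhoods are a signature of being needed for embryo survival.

First I must build comparison sets of other genes with the same mix of functions. Embryo-lethal genes may concentrate in machinery such as ribosomes, which is densely connected anyway. Matching degree would leave that explanation open.

Genes have multiple annotations, so I cannot fill each category separately. I will draw 310 annotated genes from outside the list, then try random replacements, keeping those that reduce the summed squared differences in gene counts across broad process terms. Once that plateaus, I restart, collecting 1,000 sets. Only clustering beyond theirs suggests something more than annotated function.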